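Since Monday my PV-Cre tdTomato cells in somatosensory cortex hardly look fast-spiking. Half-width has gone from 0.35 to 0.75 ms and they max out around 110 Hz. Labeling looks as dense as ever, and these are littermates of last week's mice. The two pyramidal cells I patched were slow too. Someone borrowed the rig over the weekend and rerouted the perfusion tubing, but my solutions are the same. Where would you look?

Check the bath temperature first. Spikes doubling in width, with pyramidal cells slowing too, is what you'd expect from dropping from 32 to 34°C to room temperature. My bet is that the rerouted tubing bypasses the inline heater or lets the solution cool after it.

Put an independent probe where the slice sits, with perfusion running. The controller may be reporting the heater block's temperature, so don't rely on its display. Then work through these:

1. If the bath is cold, confirm that the ACSF passes through the heater, that the heater is on at your usual setpoint, and that the feedback thermistor is connected and in position. Keep the tubing from heater to chamber to a few centimeters.

2. If it is lukewarm or fluctuating, collect the outflow for a minute. Restore your usual rate, typically 2 to 3 mL/min, since slow flow loses heat on the way and very fast flow can outrun the heater. Remove any added lengths of silicone tubing, which also lose oxygen.

3. If the temperature is right, compare the amplifier and acquisition settings with last week's. A low filter cutoff or missing capacitance neutralization broadens recorded spikes, although neither explains a lower firing rate. Filter at 10 kHz or above, sample at around 50 kHz, and check access resistance and bridge balance.

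4. If all that is normal, ask what the borrower perfused. Residual TEA or 4-AP blocks the Kv3 channels that support fast spiking. Replace the tubing, rinse the heater and chamber, and use a fresh slice.

To confirm, hold one tdTomato cell while the bath warms. Half-width should return toward 0.35 ms within minutes of reaching temperature, and maximum firing should climb with it.

Nothing here points to the mice. Flag the recordings since Monday and keep them out of the warm dataset, because temperature also changes input resistance and synaptic kinetics.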